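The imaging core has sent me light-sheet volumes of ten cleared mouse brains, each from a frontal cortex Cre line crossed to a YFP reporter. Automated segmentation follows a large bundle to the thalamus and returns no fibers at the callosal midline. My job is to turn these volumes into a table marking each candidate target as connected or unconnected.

In fluorescence volumes, bundled axons pool their signal, while a lone, weakly labeled axon can sink into background. The thalamic bundle therefore tells me little about what else I could detect. Imaging ten entire brains does not repair faint labeling, and with YFP in both hemispheres I cannot tell visiting branches from resident ones.

I will request new animals with a strong Cre-dependent AAV, carrying a red membrane label, injected on one side three to four weeks before clearing. I want several frontal sites and some large injections, since a small one that shows nothing would leave me no wiser.

First I will confirm that red somata contain YFP and stay in the intended layer and hemisphere. Then I will inspect raw planes through the mirror-image cortex as well as the midline, because arbors can show up without a continuous path.

I know of little evidence on how often reporters fail this way, so I will compare the channels myself. Meanwhile, blank targets get "undetermined," and any later negatives will carry their injection sites and sizes.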